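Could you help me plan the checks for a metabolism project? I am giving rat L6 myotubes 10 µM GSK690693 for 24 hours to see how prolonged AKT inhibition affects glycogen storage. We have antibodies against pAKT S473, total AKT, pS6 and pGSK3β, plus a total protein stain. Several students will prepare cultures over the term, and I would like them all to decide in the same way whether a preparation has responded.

Your blots will capture muscle cells that have spent a whole day with a drug in AKT's ATP pocket. Substrate phosphorylation falls, and over that time inhibitors of this class can also reduce AKT protein. The familiar expectation of less pAKT over constant total AKT could therefore make your students discard good cultures. I cannot predict whether your myotubes will lose AKT, or how much, so here is how I would proceed.

First, treat about three independent differentiations at your exact dose and duration. Include replicate vehicle wells and measure viability alongside them.

Second, let the total protein stain decide whether lanes are comparable. Weak AKT with low pS6 in a normally stained lane is consistent with drug action. If everything fades, suspect underloading, degradation or dying cells.

Third, calculate a separate fold change for each antibody as (treated band/treated stain)/(vehicle band/vehicle stain). Avoid leaning on pAKT/total AKT, which doubles if AKT halves while pAKT stays put.

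Fourth, learn the direction of pAKT from these pilots. ATP-competitive inhibitors usually increase it, but GSK690693 reportedly lowers it in some cells, and it is unclear whether the drug or the cell type is responsible. If you come to expect an increase and later see flat pAKT with reduced pS6, look for AKT loss hiding it.

Fifth, give everyone this rule: "A preparation passes when loading is even and pS6 is reduced against matched vehicle, with reduced pGSK3β as confirmation. Total AKT may decline but need not." The confirmation matters because S6 lies several steps below AKT.

Finally, attach numbers using the treated responses and the vehicle variation. Make sure that the rule admits treated pilots and refuses vehicle compared with vehicle, then fix it before any glycogen assays. Attributing a glycogen change specifically to AKT will still take evidence beyond a passing blot.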